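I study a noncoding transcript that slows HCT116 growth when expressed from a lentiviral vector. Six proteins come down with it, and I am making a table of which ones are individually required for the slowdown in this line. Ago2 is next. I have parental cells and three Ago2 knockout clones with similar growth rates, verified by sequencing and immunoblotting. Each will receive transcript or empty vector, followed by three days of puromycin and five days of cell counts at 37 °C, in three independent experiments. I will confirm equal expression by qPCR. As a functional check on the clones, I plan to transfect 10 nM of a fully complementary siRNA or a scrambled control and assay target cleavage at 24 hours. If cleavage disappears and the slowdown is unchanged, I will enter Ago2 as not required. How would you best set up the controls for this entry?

Your table asks whether each protein is individually required in this line, and that sets how much the controls must establish. Ago1, Ago3 and Ago4 can sustain microRNA repression without Ago2, so an unchanged slowdown would leave open a role for Argonautes as a family. It would not undermine your entry, however. If another protein can cover for Ago2, then Ago2 is not individually required.

Could the clones retain enough Ago2 to do the job? Edited genes sometimes yield shortened products that an antibody misses, but you have sequencing as well as immunoblots, and three clones. Your functional check adds evidence of a different kind, because cleavage directed by a standard, fully complementary siRNA depends essentially on Ago2. Assaying cleavage itself is the right choice, since the other Argonautes can lower a target's abundance without cutting it. A fragment that escaped all these checks and still supported the slowdown in every clone is a remote possibility.

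The growth comparison is also well protected. Each line has its own empty-vector baseline, and similar starting growth rates leave comparable room to see a slowdown. Puromycin removes untransduced cells, while qPCR checks that the knockouts receive the same dose of transcript. A peculiarity of one clone is unlikely to reproduce the parental effect in all three. Three experiments may miss a modest change in the size of that effect, but a clear slowdown persisting without Ago2 is enough to answer a question about requirement.

I would run the controls as you have described them, with transcript and empty vector in all four lines, and the siRNA and scrambled transfections alongside, where parental cells supply the positive reference for cleavage. Removing other Argonautes would answer a different question, and a rescue would have nothing to restore if the slowdown persists. If cleavage disappears and the slowdown is unchanged, you can confidently enter Ago2 as not required in HCT116.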